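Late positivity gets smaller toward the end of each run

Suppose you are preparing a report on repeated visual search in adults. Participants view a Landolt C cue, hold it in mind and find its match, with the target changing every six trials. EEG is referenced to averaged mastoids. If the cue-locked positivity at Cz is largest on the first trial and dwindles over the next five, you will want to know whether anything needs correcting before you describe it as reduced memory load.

Assessment: Nothing needs correcting. This is the usual effect of repetition on the late positive component (LPC).

Trouble with this window arises when adults are cued with photographs of objects. There, the voltage is generally negative and rises across repetitions while response times, errors and contralateral delay activity fall, which makes it unsafe to equate more positive values with greater load. Your cue is a Landolt C. With that stimulus, the LPC declines as the target repeats, and conventional scoring remains appropriate.

Action: Carry on with the standard analysis. Time-lock the epochs to cue onset and subtract the mean of the preceding 200 ms. For each participant, calculate mean voltage at Cz between 475 and 700 ms for presentations 1, 2, 3–4 and 5–6, and compare the four values using your planned repeated-measures test. Label the measure LPC amplitude, and report its decline as reduced memory load or anticipated effort with repetition of the target.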